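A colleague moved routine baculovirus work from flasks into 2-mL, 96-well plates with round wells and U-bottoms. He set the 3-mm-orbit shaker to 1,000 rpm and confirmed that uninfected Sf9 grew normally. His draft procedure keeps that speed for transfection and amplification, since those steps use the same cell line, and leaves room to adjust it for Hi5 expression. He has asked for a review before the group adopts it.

A well's titer and protein yield are produced by infected cells, which swell as infection proceeds. Settling velocity depends on diameter squared, so cells that become a quarter wider sink about 60% faster. His growth check therefore tested the cells that are easiest to suspend. Infected Sf9, like Hi5, can settle at his setting, making amplification irreproducible.

The procedure should specify 1,200 rpm for all stages, with no reduction to protect infected cells. The change is larger than it looks, because acceleration follows speed squared and 1,000 rpm supplies only about 70% as much.

Support for this setting comes from one laboratory and covers 0.5 to 1.0 mL in this plate and orbit. Before release, he should test visibly swollen Sf9 and Hi5 at his working volumes. He should look for sediment the moment shaking stops and compare upper-liquid counts before and after resuspension, treating an increase as settling. He should also confirm that viability holds, the seal stays dry, and titers and yields are comparable to those from flasks.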